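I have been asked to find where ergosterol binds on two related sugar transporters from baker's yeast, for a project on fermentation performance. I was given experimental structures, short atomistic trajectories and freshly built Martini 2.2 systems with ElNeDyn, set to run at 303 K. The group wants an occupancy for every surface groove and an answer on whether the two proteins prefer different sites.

My first job is to check that the side chains lining each groove keep their atomistic orientations. The elastic network only links backbone beads. A ring that belongs against the core could rotate into the bilayer and change sterol binding, while backbone RMSD stays flat and every replica agrees. I might then mistake that for a difference between the proteins.

I'll list the bulky residues in and around the grooves, aromatics first, and include sites seen in homologues. After mapping the structures to beads, I'll define x for each residue as the distance from its outermost bead to a core backbone bead. A pilot of a few microseconds should show which ones turn outward and stay there.

For each of those, I need grounds for calling the motion artificial. Consistent inward packing in the experimental structures and atomistic runs would do, whereas a homology model alone would be weaker. Residues that stay put, or that also move atomistically, remain free.

The artificial cases get V = ½k(x − x₀)², with x₀ from the mapped structure. Because x is internal, the protein can still tilt and diffuse. I'll begin at k ≈ RT/σ², using the atomistic standard deviation of x. If σ is 0.05 nm, that is about 1000 kJ/mol/nm². Any tuning will aim at the reference orientation, never at an occupancy I hope to see.

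Then I'll restart from the correct orientation and leave the restraints on through equilibration and all of production, treating equivalent residues consistently in both transporters. Afterwards I'll confirm that x matches the reference, report occupancies with and without restraints, and check that remote grooves hardly change.

The evidence for this problem is narrow, covering one residue position in another protein family. My pilot may show nothing. If the grooves remain intact, I'll add no restraints and accept that a weak site may really be weak.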